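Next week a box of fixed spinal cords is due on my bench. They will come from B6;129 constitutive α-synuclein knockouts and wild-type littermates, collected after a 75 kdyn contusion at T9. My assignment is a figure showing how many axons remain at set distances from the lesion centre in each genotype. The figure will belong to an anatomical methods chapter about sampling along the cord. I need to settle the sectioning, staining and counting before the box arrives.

What could mislead me with this line? After this injury, the knockouts retain more axons just above the lesion centre, yet their stepping is about two points worse than that of controls on the nine-point Basso Mouse Scale. I would go wrong if I used my counts to claim better walking, or used walking scores to estimate surviving tissue. Someone asking whether poor walkers can still step would also have reason to rescore them after the dopamine agonist SKF-81297.

My figure asks only how many axons there are and where. I will measure that directly, and whatever makes these mice step badly has no bearing on how I count. No drug challenge or extra animals are needed.

I will have the blocks coded, cut serial transverse sections, and locate each lesion centre by the same rule. Then I will stain both genotypes together and sample at fixed distances above and below it. Each mouse will count as one replicate. I will plot axon number against distance and caption the figure as axon survival.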